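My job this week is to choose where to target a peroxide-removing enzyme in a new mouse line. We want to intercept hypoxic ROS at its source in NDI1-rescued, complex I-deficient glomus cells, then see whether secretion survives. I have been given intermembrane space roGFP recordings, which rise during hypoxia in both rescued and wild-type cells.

Picking the intermembrane space from these traces could put our scavenger downstream of the source. NDI1 points into the matrix and converts the usual hypoxic decline in ROS there into an increase. What I have been shown may be peroxide that drifted out.

Before committing, I will image matrix roGFP with and without NDI1, taking background-corrected F400/F484 during hypoxia minus its baseline value. If a reversible increase appears only with NDI1, I will target the matrix. Outward diffusion is only inferred, so I will then check whether matrix scavenging also weakens the outer signal.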